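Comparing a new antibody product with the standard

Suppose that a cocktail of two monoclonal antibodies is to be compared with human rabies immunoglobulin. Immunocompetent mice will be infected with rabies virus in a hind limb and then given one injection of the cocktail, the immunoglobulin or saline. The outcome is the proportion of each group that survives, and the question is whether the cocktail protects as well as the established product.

Follow both treated groups to about day 100, recording weight and clinical signs. With some lyssaviruses, one antibody dose can leave mice looking well while controls die, only for fatal disease to arrive weeks later. An early count can therefore make a product that postpones death look equal to one that prevents it. Laboratories differ in whether they see this, so test each product by comparing survival at the last control death with final survival. Judge the cocktail against the immunoglobulin on the day 100 figures.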